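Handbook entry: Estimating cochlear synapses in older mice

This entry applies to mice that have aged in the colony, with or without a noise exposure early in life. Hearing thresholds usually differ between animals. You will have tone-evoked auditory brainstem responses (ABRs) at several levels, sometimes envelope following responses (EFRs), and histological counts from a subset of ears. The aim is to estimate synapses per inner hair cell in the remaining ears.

An estimate taken straight from 80 dB SPL undersells the ABR. That level is meant to limit outer hair cell effects, yet it predicts broad synapse loss less accurately.

1. Measure wave 1 amplitude at 60 dB SPL, because it outperforms both 80 and growth slopes, even when thresholds vary.
2. Average faint responses longer before raising the level, because averaging lowers noise.
3. Regress counts on amplitude and cross-validate each level by animal, because support comes from one strain.
4. Judge EFRs against the 60 dB model, because their apparent lead may vanish.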